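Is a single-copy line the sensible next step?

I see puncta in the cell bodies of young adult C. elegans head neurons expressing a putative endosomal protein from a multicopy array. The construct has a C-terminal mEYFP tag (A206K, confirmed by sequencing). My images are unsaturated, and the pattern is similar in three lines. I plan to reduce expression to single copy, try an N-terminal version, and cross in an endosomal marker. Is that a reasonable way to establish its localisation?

Yes, go ahead. Those checks fall short when the fluorophore makes foci by itself. That happens with mNeonGreen, which is monomeric in vitro but forms largely immobile foci in worm neuronal cell bodies, even weakly at single copy. Such a fusion needs a tag-only comparison and rebuilding with another fluorophore. Your tag, however, is confirmed mEYFP, which stays diffuse in these cells even when overexpressed. It is the one you would have switched to, so there is no reason to replace it.

Your plan addresses the remaining concerns, which are excess protein and interference with targeting. Make the single-copy insertion, preferably under the gene's own promoter, and build the N-terminal version at a comparable level. Image the same neurons at the same age, keeping the signal below saturation. Then cross in the endosomal marker and measure the fraction of puncta that overlap it, using single-colour animals to check for bleed-through.

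If the puncta remain at near-native expression and coincide with the marker, report endosomal localisation. If only one orientation gives them, check which fusion rescues the mutant.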